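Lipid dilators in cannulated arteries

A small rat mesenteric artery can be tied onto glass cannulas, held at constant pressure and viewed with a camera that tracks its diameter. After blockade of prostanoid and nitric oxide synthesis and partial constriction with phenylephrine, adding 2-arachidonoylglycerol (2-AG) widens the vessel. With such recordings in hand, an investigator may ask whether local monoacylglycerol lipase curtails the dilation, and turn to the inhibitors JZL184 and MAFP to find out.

A diameter record registers every loss of smooth muscle tone, whichever substance caused it. The usable concentration of an inhibitor therefore ends where its own dilator action begins. The 1–10 µM familiar from biochemical assays can relax these arteries, mimicking potentiation and leaving less room for further widening. Narrowing the vessel again with phenylephrine does not resolve the ambiguity.

Superfuse instead with 300 nM JZL184 or 30 nM MAFP for 40 minutes. Covalent inhibition progresses with exposure, although it need not be complete. These ceilings are approximate and sparsely supported, so establish them in the pressurized preparation. Follow constricted vessels exposed only to inhibitor or vehicle for the entire recording period, and lower any concentration that widens them.

Next, apply 2-AG in cumulative steps from 1 nM to 10 µM. Percentage dilation equals 100 × (current diameter − constricted diameter)/(resting diameter − constricted diameter). Curves with plateaus are compared by pEC50, and others by area. Enhancement by both inhibitors, with anandamide responses unaffected, supports a role for the lipase. A negative result calls first for longer exposure or an enzyme assay.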